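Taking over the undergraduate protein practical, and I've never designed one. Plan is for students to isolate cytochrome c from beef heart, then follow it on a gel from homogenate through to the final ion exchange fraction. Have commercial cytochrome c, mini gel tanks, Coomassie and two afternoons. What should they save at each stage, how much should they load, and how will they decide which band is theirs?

Have them save 100 µL of homogenate, clarified extract, any ammonium sulfate supernatant and resuspended pellet, column load, flowthrough, wash and each red fraction, recording every total volume. Use the first afternoon for purification and the second for gels, freezing the samples between. Desalt salty samples, especially the column load, or cytochrome c won't bind the cation exchanger.

On a 15% gel, load 15 to 20 µg of crude fractions, 2 to 5 µg of final fraction and 2 µg of commercial cytochrome c, plus a ladder reaching 10 kDa. Estimate concentrations by Bradford, and simply load 15 µL of dilute washes. Stop before the dye runs off.

Their band is the one near 12 kDa that lines up with the standard and becomes dominant as purification proceeds. Expect it to be faint or invisible in homogenate. Myoglobin, at 17 kDa, is the main decoy because it is abundant and also red. For confirmation, add ascorbate to the final fraction and look for the sharp 550 nm peak of reduced cytochrome c.

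Rehearse it once and keep your fractions as spares. If the first afternoon overruns, prepare the desalted extract yourself and have students start at the column.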